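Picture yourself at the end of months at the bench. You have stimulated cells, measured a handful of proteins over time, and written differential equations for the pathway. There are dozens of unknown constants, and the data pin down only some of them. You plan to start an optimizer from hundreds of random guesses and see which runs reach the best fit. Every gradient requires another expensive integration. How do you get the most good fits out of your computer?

A trust-region optimizer builds a quadratic model and minimizes it within a radius, Δ. You will be tempted to do that exactly, because the algebra is practically free. But your curvature comes from Gauss-Newton, BFGS or SR1, and it is partly wrong. Searching just a plane usually gets you more successful starts per gradient evaluation. We think the exact step is too obedient to those errors, including negative curvature from SR1 that does you little good.

So let's build the plane from the gradient g and approximate Hessian B. First, measure each parameter's distance to the bound that −g points toward, and call that vector v. Write D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).

Second, get the Newton direction, −H⁺ĝ, by SVD least squares, which copes with singular matrices. If H is indefinite beyond roundoff, use the eigenvector of its most negative eigenvalue instead.

Third, orthonormalize that direction and ĝ to make Q. If they are parallel, keep one.

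Fourth, minimize ĝᵀQq + ½qᵀQᵀHQq exactly for ‖q‖ ≤ Δ. Your step is DQq.

Fifth, if you cross a bound, compare truncating, taking the constrained gradient step, and reflecting, repeatedly if necessary. Choose the best predicted decrease, and reject any predicted increase.

Keep those bounds finite and realistic. For better steps still, try improving B: start on Gauss-Newton, build BFGS alongside, and switch for good after 50 straight iterations with no radius change. That often helps, though not always.

Now, labs disagree about the solvers, the explanation rests on correlations, and I make no claim about exact Hessians. So try both on the same starts. Count finishes within two negative log-likelihood units of the pooled best, and divide by total gradient evaluations. Read both numbers, because quitting early can look efficient. Also log how often H is indefinite, and how often the radius stays put, with actual-to-predicted decrease between 0.25 and 0.75. If the exact solver wins convincingly, use it.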